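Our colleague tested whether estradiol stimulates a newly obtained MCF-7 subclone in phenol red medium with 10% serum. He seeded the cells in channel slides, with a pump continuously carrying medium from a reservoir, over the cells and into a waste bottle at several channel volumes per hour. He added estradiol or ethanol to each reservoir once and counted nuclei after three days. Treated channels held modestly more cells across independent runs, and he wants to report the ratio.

His analysis is sound. A single addition of hormone can understate the growth response when breast cancer cells sit for days in the same medium, because their secreted factors accumulate and blunt it. Such cultures need sparse seeding and complete daily replacement. Here, however, medium passes over the cells once and goes to waste, so those factors are continually carried away. Manual changes would add nothing. He should divide treated counts by vehicle counts within each run and report the modest stimulation, with its uncertainty, for this subclone under flow.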